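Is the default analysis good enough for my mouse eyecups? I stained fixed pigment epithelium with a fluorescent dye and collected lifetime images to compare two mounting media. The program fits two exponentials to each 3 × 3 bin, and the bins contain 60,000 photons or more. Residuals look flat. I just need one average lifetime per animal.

Keep your current fits, using identical settings for both media. Average τm = a₁τ₁ + a₂τ₂, with amplitudes summing to one, within each animal, and compare the groups.

In dim recordings with a few hundred photons per bin, such fits can read shorter than whole-cell fits, possibly because late photons are scarce. Your 60,000 photons sample the tail amply, so pooling by cell should change little. Results vary between labs, so spot-check a few cells by fitting their summed decays, and carry on as planned.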